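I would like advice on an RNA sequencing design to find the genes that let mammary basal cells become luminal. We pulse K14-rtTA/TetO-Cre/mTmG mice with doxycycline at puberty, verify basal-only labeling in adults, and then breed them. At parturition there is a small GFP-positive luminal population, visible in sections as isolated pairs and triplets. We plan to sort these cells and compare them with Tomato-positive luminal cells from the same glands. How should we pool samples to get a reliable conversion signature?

Tiny luminal clones emerging after pregnancy are just what this K14 driver can produce without any doxycycline. Your sort may therefore collect ordinary luminal cells that briefly expressed Cre, and their expression profile would say nothing about conversion. Checking adults before breeding cannot catch an event that happens during gestation.

Before pooling anything, raise triple-transgenic females that never receive doxycycline and harvest them at parturition, matching parity. For each control and pulsed mouse, measure clone number per amount of epithelium, clone size and the green percentage of luminal cells, using identical gates. Calculate the pulsed mean minus the control mean, with a confidence interval based on mice. You need your own estimate because the leak is only thinly documented.

Without a convincing excess, treat the population as probable leak and shelve the sequencing. With one, remember that the sorted cells will still include background, and possibly descendants of luminal cells labeled at puberty. Make libraries only after a reciprocal trace, with nearly all luminal cells labeled, supports an influx from outside that lineage.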